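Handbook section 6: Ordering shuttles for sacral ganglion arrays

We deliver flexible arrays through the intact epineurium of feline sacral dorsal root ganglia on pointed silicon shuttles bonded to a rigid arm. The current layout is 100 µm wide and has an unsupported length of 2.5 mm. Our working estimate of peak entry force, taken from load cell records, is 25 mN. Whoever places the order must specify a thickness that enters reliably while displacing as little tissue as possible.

The load a shuttle can bear on a ganglion changes between attempts, because the tip is held differently each time. It may lodge, glide over the curved sheath, or push the ganglion aside. We therefore design for an unrestrained tip.

1. Check where the force estimate F came from. Accept only peaks measured with shanks too stiff to buckle, since flimsy ones leave the difficult penetrations out of the record.

2. Use the fixed-free length factor, K = 2, and require π²EI/(KL)² to exceed F. E is the modulus, I is the smallest second moment of area, and L is the unsupported length. Never substitute the customary pinned value of 0.7. It can overstate capacity eightfold, so even shuttles with a severalfold margin on paper can buckle.

3. Calculate t = [12F(KL)²/(π²Ew)]^(1/3), which follows from I = wt³/12 for width w and thickness t. At 169 GPa, our layout needs about 36 µm. Assuming pinning would give just 18 µm.

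4. Revise F for that thickness and repeat until the answer settles, because larger sections are harder to push through.

5. Add margin for variable forces and fabrication error. Step 2 covers only the loss of tip support.

6. If the result is too bulky, reduce the length, use a stiffer material, or form a T-section with a rib. At the same force, a 1.5 mm shuttle needs about 25 µm before margin. K stays at 2 because the tissue can still move.

7. Test repeatedly on fresh tissue at surgical angles, with force recording and video, because secured flat phantoms can hide tip movement. Score an abrupt force drop as puncture and bowing without it as buckling. Match failure loads against K = 0.7, 1 and 2 to estimate the actual restraint.

This rule has a small evidence base in excised ganglia, and its mechanism is partly inferred. Designs exactly at the limit and the effects of breathing remain untested.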